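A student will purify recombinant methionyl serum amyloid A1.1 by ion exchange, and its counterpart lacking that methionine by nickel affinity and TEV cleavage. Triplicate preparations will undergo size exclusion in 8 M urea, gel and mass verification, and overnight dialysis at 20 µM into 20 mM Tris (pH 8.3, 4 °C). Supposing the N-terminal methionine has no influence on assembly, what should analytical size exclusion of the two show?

I first wonder whether the two purification routes could leave different imprints, such as nickel bridging chains or oligomers formed on a resin. To shift most of the protein, those differences would have to survive size exclusion in 8 M urea and then dialysis. Serum amyloid A is only marginally stable, so urea should erase its earlier structure, while the column removes persistent aggregates and small ions. Both versions then refold at the same concentration in the same buffer, leaving little room for purification history to matter.

I also wonder whether TEV cleavage leaves an extra glycine or serine, or whether the bacteria remove the methionine from the other version. Either would change the mass by tens of daltons or more, so the planned verification covers this.

The methionine itself adds only 131 Da to about 11.7 kDa, roughly 1%, which size exclusion cannot resolve. If it has no influence on assembly, I expect essentially superimposable profiles, with the same elution volumes and the same proportions of oligomer and any monomer, within the scatter of the triplicates. The two should be run cold at equal loads, since these oligomers can dissociate on warming or dilution.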